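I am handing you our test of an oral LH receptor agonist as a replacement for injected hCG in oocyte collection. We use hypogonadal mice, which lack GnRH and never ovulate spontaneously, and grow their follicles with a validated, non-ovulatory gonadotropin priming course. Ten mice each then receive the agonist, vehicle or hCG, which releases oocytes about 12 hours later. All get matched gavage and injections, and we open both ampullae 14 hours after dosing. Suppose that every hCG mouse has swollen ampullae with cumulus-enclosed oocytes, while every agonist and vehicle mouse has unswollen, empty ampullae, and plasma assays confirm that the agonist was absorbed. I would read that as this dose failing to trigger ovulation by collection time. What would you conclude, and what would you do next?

An empty ampulla could mean that oocytes never left the ovary, or that they left and I missed them, so I want to see whether the second is credible. The follicles were primed by a validated course, and every hCG mouse ovulated. That shows the follicles could respond and the dissection could recover oocytes. Matched gavage and injections remove handling as an explanation, and the empty vehicle group confirms that priming alone released nothing.

Could the agonist have acted so early that the oocytes had already moved on? The roughly twelve-hour wait mostly reflects the follicle's own programme after receptor activation, which an oral drug is unlikely to shorten much. From general mouse biology, I also know that cumulus masses stay in the ampulla for many hours. Both sides being empty and unswollen in all ten mice fits that escape very poorly.

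Could it have acted late? The drug must pass through the gut and liver before building up at the follicle, and a delay of just over two hours might put ovulation beyond collection. That is possible, but the proposed reading already says by collection time. Likewise, finding drug in plasma does not prove that enough free drug stayed at the receptor for long enough, but the reading is confined to this dose. Follicles might even have begun maturing without rupturing, and that would still be a failure to ovulate.

Does the lack of GnRH treat the agonist unfairly? A replacement for hCG should act directly on ovarian LH receptors, and hCG has just shown that those work in these animals. No pituitary surge is needed.

None of these objections overturns the interpretation, and none of ten against ten of ten is far beyond plausible chance. I am very confident that this oral dose, although absorbed, did not trigger ovulation by fourteen hours, and so cannot replace hCG on this schedule. I would record that as it stands, with no further control, and move on to a higher-dose series in the same design, as far as tolerability allows.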